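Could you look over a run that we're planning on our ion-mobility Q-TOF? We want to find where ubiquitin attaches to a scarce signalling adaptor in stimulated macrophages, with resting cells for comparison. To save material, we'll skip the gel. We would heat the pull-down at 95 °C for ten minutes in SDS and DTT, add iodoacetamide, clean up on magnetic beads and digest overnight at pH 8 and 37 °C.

I would change the preparation, because it can erase sites before any instrument sees them. DTT cleaves ubiquitin from cysteine, and both your heating step and your digest cause loss from serine.

1. Denature in SDS at room temperature and replace DTT with TCEP. Remove iodoacetamide, which can produce false diglycine assignments.

2. Charge UbcH5c and its C85S mutant to obtain thioester and ester references, with ATP-free controls. When abundant, both are identifiable even after boiling and in-gel digestion, so they make useful tests of your bead protocol.

3. Blot small heated and unheated aliquots of the references and pull-down, then take the unheated material through your workflow.

4. Acquire charges three and four as well as two. Allow +114.0429 Da on cysteine, serine, threonine and lysine, and require cysteine localisation for the wild-type reference.

5. If the references fail, troubleshoot the protocol. If only the adaptor fails, lability remains possible, so test for better recovery with Arg-C Ultra and Lys-C at pH 5 and 37 °C for three hours.

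Once references and adaptor both yield sites, run your stimulated and resting samples.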